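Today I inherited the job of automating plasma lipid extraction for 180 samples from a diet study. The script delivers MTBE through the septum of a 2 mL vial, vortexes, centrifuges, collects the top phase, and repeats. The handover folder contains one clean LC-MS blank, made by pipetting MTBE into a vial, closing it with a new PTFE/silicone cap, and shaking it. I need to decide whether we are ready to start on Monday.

Approving the setup from that blank would wrongly clear the caps, because their facing was still intact during shaking. In real runs, the needle will fracture it, letting MTBE pull polysiloxanes out of the silicone and into my extracts. I am switching to discs made solely of PTFE, which should leave about a hundredth of that background. They stay open after piercing, so I will queue vials briefly at 4°C. Because blunt tips sometimes cut plugs from them, I also need a conical side-port needle. Before Monday, I will repeat the blank with every puncture and vortex included.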